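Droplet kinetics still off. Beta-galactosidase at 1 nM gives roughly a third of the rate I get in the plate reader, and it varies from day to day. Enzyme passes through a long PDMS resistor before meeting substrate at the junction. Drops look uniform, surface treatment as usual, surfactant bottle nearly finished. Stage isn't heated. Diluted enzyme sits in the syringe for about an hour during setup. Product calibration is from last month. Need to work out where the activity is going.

My best bet is enzyme adsorbing in the resistor and syringe, since 1 nM leaves little to spare. I'll add 0.1% BSA, preblock for 30 minutes and load freshly diluted enzyme last.

To locate the loss under the old conditions:

1. I'll assay fresh enzyme, hour-old syringe contents and resistor outflow together on a plate. If resistor losses persist with BSA, I'll move the resistor off the enzyme line.
2. I'll match the reader to the measured stage temperature, since room temperature versus 37 °C could explain twofold or more.
3. I'll recalibrate with product droplets that day, watching for fading from leakage or bleaching.
4. If those pass, I'll compare fresh surfactant and two drop sizes. Slower rates in smaller drops would implicate the interface.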